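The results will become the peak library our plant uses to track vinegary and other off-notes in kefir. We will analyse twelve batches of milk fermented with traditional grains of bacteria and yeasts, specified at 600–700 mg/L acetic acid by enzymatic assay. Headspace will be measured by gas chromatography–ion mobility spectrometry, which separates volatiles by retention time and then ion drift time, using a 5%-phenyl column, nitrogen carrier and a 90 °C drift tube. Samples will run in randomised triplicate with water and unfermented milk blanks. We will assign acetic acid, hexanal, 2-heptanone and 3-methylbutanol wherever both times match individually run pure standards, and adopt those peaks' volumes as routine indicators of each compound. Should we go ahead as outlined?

Your blanks and randomised triplicates should deal adequately with background volatiles and gradual instrument drift. Matching two times is also normally good evidence of identity. But a standard run alone has the ion source to itself, so what matters next is what leaves the column alongside each target in kefir.

A 5%-phenyl column retains acetic acid weakly, giving an early, often tailing peak close to diacetyl and ethyl acetate. Your bacteria and yeasts produce both, along with abundant ethanol, whose tail may reach the same region. Although 600–700 mg/L sounds dominant, acetic acid strongly prefers water, and some is present as involatile acetate. Ethyl acetate partitions into air several hundred times more readily, so a few milligrams per litre could rival the acid in the headspace.

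Could drift time separate them anyway? It acts only after ionisation, when compounds arriving together have already competed for a limited supply of charge. Ethyl acetate has a higher proton affinity than acetic acid and can suppress its signal. Mixed cluster ions can also form and persist at 90 °C, adding or overlapping peaks in ways individual standards cannot show. Results differ between laboratories, however, and some setups resolve the acid from ethyl acetate and diacetyl. The acid's apparent volume could therefore change with yeast activity while its concentration stays constant. Triplicates would repeat that error, unfermented milk would miss it, and your narrow acid range gives little chance of checking the response.

The other three targets elute later, away from the worst crowding, so I am less worried about their identities, although their volumes still need to follow concentration in kefir.

I would not adopt the library as outlined, because I think interference with acetic acid is likely, though its size is uncertain. Run the twelve batches, but keep the enzymatic assay as your indicator of vinegary character. Before adopting any peak, spike graded amounts of its compound into kefir at low and high levels of ethanol, ethyl acetate and diacetyl, and retain only peaks that respond consistently across those backgrounds.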